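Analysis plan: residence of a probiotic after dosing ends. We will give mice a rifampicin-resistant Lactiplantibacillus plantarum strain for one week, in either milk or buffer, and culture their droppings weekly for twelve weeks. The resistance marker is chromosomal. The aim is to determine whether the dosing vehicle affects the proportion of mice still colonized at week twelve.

The primary outcome will be recovery from gut contents at week twelve, with fecal-negative mice retained until then. Derivatives of one Klebsiella pneumoniae strain persist in streptomycin-pretreated male mice for two to three months after fecal detection ends. Whether this probiotic behaves similarly is unknown, so droppings alone could undercount carriers.

At necropsy, we will collect fresh feces and, separately, the contents of the proximal intestine, ileum, cecum and colon. Each sample will be weighed, diluted and plated on the rifampicin agar used for weekly monitoring. Uninoculated mice and mice currently shedding will serve as controls, and colony identity will be confirmed.

For each vehicle and segment, we will tabulate CFU per gram, the detection limit and the fraction of mice positive. Animals positive only internally will be classed as carriers without detectable shedding. Animals negative throughout will be classed as undetected at those sites and limits, since both cultures can miss small populations. We will compare vehicles on endpoint carriage and analyze shedding duration as a separate outcome.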